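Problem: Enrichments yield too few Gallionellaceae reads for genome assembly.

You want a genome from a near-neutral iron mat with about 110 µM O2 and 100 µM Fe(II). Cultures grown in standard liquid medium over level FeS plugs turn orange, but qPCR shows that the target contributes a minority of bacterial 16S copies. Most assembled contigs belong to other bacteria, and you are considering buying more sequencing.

Likely cause: The iron oxidizers ride their oxides down onto the FeS, where near-zero oxygen limits growth.

Remedy: Regrow before resequencing. On a plain agarose base, set the FeS plug at a slant so that an FeS-free shelf remains alongside. Overlay with liquid matching the site's major ions, and start with an air headspace. Measure O2 and Fe(II) at the shelf in cell-free tubes, and alter plug size or liquid depth to approach the mat's values. Extract DNA from shelf deposits, confirming enrichment by qPCR before making libraries.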